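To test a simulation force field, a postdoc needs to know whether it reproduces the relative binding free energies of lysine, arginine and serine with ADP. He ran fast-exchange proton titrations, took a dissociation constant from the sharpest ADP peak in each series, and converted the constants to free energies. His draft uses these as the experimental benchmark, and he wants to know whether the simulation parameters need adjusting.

A verdict based on this benchmark could condemn a sound force field, because different peaks might reverse the experimental order. Sharpness does not make a peak informative, and slight or nearly linear movements often give extreme constants. A tenfold error in Kd becomes about 5.7 kJ/mol at room temperature.

He should first examine every resolved, nonexchanging proton individually, fitting δ = δ₀ + Δδmax·L/(Kd + L) for excess amino acid at concentration L. Series that never bend cannot supply a free energy.

The benchmark should then come from a simultaneous fit with one Kd per amino acid, accompanied by bootstrap intervals and the range across protons. The exception is disagreement among large shifts that saturate. Those need separate apparent constants and checks on pH, metal binding and referencing.

He should also remove each proton in succession and recompute the order. Any comparison that changes is probe-dependent and should not drive parameter changes. Since shared fitting has yet to be validated for amino acid–nucleotide pairs, retuning should await an independent measurement.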